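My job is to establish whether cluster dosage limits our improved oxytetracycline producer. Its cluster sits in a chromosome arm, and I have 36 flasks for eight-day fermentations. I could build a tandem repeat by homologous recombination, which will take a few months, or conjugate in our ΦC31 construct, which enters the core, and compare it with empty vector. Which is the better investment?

What bothers me about the conjugation is that it makes two changes in one step. Whenever something is tested only against its absence, its side effects pass for the activity of interest. Calcium can seem to regulate a transporter in charged lipid vesicles that way, when magnesium works just as well, probably because either ion stabilises the membrane.

For me, the activity of interest is a second set of genes, and the side effect is having those genes in the core. Empty vector puts no cluster there. I could overestimate dosage and commit us to piling up copies that do little.

A single cluster moved to the integration site can match a two-copy strain. The evidence is thin, and elsewhere relocation merely restores parental titer, even in improved producers, so I can't assume either outcome.

I'll build the tandem repeat, which keeps the context nearly constant. Should I have to fall back on ΦC31, I'll also delete the native cluster, confirm that production stops, and integrate the same construct there in the core. After verifying copy number and junctions, I'll ferment several clones per type, and claim a dosage contribution only if two copies outperform the relocated one.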